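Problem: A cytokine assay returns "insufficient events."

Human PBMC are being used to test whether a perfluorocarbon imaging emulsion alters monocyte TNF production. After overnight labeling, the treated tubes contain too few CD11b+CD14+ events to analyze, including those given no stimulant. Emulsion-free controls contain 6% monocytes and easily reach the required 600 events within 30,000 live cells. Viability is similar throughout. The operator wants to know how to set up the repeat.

Size the repeat for one twentieth of the control monocyte frequency: 600 / (0.06 × 0.05) = 200,000 live events. Stain extra cells to cover death and washing losses. Equal acquisition limits fail because labeling can leave just 5–12% of the control frequency, even with low-attachment vessels and scraping. Viability will not reveal this, so compare absolute monocyte yields separately. The factor is tentative, particularly for stimulated cells, and needs confirming in paired cultures from several donors. Interpret TNF cautiously, since the remaining monocytes may be atypical.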